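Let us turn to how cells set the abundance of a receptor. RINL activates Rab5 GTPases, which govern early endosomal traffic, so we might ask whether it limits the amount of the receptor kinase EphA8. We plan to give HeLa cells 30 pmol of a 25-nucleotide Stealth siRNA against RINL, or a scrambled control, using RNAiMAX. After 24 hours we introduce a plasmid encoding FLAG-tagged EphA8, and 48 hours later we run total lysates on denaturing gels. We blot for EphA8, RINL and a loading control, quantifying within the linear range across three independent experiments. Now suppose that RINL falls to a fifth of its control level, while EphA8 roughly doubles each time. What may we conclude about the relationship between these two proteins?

I first ask what this method needs from its material. Knockdown followed by plasmid expression works best in readily transfected cells that express the target and turn it over within a few days. HeLa cells suit it, and the fall in RINL protein confirms the rest. A membrane receptor could mislead me by moving into a discarded fraction, but total denatured lysate should include both surface and endosomal EphA8.

Could the siRNA be acting through something else? The scrambled duplex controls for lipid and general RNA exposure, while Stealth chemistry reduces passenger-strand activity and innate immune stimulation. Guide-strand seed effects remain possible. However, these are usually modest for each transcript, and here they would have to double EphA8, coincidentally in the direction predicted from losing a Rab5 activator. I think that less likely than an effect of the confirmed 80% depletion, although a second siRNA or resistant RINL rescue would be needed to exclude it.

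I also wonder about plasmid delivery, which a loading control doesn't measure. But both groups receive the same DNA after matched treatment, so I see little reason for a consistent twofold bias.

I would conclude that endogenous RINL most likely limits the steady-state abundance of expressed EphA8 in HeLa cells. That fits RINL promoting endosomal delivery of the receptor for degradation, although these blots measure abundance alone and don't establish faster degradation, Rab5 dependence or direct binding.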